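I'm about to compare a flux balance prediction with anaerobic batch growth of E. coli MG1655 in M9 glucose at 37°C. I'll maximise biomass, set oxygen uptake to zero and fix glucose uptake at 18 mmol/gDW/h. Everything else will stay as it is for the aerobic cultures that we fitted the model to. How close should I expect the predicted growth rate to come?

Look at what "everything else" contains. Fitted constants remember the conditions that produced them, and impose those conditions on new cases. People timing DNA strand displacement meet this when they substitute peptide nucleic acid, an artificial backbone: the familiar rules overstate speed tenfold or more, probably partly because stronger pairs must come apart.

Your model remembers its aerobic ATP maintenance. That was fitted as a leftover, and probably includes some ATP that respiration never really made. Fermentation must now pay for it, so a rough balance puts predicted growth a third to a half too low, with too much carbon in products. Other groups get mixed results, so treat that as a possibility to test.

The total is about 70 mmol ATP/gDW/h in fast aerobic growth, and only about 20 anaerobically, where growth rate barely affects it. Replace both terms, beginning at zero for growth-associated maintenance and 20 for non-growth-associated maintenance. Change ATP, water, ADP, phosphate and protons together to keep the biomass reaction balanced. Then run both versions and see which matches your measured growth, acetate, ethanol and formate.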